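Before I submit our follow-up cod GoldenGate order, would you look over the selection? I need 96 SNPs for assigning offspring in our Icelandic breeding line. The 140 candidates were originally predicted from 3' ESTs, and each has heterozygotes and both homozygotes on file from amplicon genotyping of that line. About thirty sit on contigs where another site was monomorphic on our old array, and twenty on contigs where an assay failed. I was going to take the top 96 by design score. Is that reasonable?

Yes, design score is the right way to choose among these. The deciding detail is your amplicon genotyping, which confirms that all 140 candidates are polymorphic in the line you will be testing.

Contig history would matter if you were choosing SNPs supported only by EST reads. In that situation, a second candidate from a monomorphic contig becomes a marker about a third of the time, compared with about half for one from a failed or untried contig, and I would put your thirty at the back of the queue. You have direct evidence of variation at each of those sites, however, and an invariant neighbour doesn't weaken it. Demoting them could only push you towards SNPs with poorer design scores.

What remains is to get each known SNP working as a GoldenGate assay, which is what the design score helps you judge. Allow for some assay failures, as with any order. Keep all 140 in one list, sort by design score and submit the top 96.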